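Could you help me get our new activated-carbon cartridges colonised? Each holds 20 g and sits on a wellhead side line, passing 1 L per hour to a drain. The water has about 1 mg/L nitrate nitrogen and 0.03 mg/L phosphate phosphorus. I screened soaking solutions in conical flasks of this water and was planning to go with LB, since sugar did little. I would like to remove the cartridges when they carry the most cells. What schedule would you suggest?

I would change the soak to sucrose before setting dates. Your flasks probably exhausted their minerals, a shortage that LB covers and your side line should remove.

Start with the budget, which is concentration × flow × time ÷ dry mass. In 192 hours, each gram sees 9.6 L, bringing 9.6 mg nitrogen and 0.29 mg phosphorus. A load of 10 mg sugar carbon calls for about 1.2 mg and 0.26 mg, probably less in practice. You have enough, and because sucrose clings to the granules, it could give you several times the biofilm of LB.

The day before installation, shake each cartridge's carbon for 24 hours in 1 L of sterile 0.48 g/L sucrose. Rinse briefly, refill the housing and connect it without any return loop.

Remove cartridges at about day eight. Left for a couple of months, they will resemble untreated ones.

Experience with this covers only one groundwater, so include an LB cartridge and an untreated one. Sonicate all samples alike and compare cytometer counts per dry gram.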